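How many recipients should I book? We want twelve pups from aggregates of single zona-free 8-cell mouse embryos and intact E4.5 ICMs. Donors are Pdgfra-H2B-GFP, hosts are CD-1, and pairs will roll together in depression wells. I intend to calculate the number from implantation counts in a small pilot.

Your calculation assumes that all aggregates are built alike, yet a piece with two distinct faces can attach in different ways. An epithelial face pointing outward tends to remain uncovered, probably because the enclosing epithelium cannot travel over it.

Here, ICMs that land epiblast first keep primitive endoderm on the surface instead of trophectoderm. They implant about as readily as sound embryos but fail before birth, so your pilot would overpredict pups and you would book too few females.

Fix the pairing before the arithmetic. Under fluorescence, in M2 with 300 µg/ml phytohaemagglutinin, press the GFP-positive endoderm against the blastomeres, with the epiblast facing away. Rinse, recheck in the well, and reject embryos with surface GFP before transfer. Provisionally allow three or four transferred embryos per pup, or about five recipients at ten embryos each, then revise that from births.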